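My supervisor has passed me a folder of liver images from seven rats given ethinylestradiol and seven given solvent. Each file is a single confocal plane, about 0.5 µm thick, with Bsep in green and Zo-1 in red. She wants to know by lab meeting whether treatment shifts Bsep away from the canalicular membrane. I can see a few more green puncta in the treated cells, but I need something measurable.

I must anchor the measurement on the red junction peaks and exclude the space between their windows. For every crossing, I'll total green signal within 0.25 µm either side of each peak and call that M. The next 0.5 µm outward on both flanks gives N, and a 1 µm window deeper in each cell gives F. My score is M/(N + F), which drops as Bsep moves into the cell.

My instinct was to measure the green core, since it looks most like canalicular membrane. Yet one plane might graze microvilli while another cuts through fluid, so I could mistake geometry for transporter loss. An inside/total fraction would inherit that problem. Nobody needs to accept this untested explanation to use the score, but it would account for the weaker separation those alternatives give.

I'll pick perpendicular crossings from the red channel only, favoring equal peaks and deep valleys, and keep the best 20–30 per image. Before comparing the seven animal means in each group, I'll see whether the solvent rats agree. Whole-profile variance will be my second opinion.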